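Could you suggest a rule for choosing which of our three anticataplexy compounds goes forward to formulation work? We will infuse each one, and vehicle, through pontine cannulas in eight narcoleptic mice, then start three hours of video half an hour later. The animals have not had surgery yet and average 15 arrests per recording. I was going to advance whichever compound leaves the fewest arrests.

Hold off on ranking until you know that vehicle-infused mice still have arrests to suppress. Pontine cannulation with infusion just before recording can remove about 95% of them, turning your 15 into fewer than one. Even an inert compound would then look excellent, and chance would largely pick your winner.

Evidence for that figure is slim, so record a few mice before surgery, after recovery, and after vehicle. If counts collapse, pilot ways to restore them. Alternatively, if systemic dosing suits your compounds, rank them intraperitoneally, where saline leaves arrests near baseline.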